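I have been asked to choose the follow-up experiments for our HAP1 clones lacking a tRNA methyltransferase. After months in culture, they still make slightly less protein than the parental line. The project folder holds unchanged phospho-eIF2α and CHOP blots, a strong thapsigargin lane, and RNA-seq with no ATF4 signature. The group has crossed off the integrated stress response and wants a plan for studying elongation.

That plan rests on an exclusion I cannot make yet. Adapted cells can sustain weak signaling with all those markers flat, and thapsigargin only demonstrates sensitivity to large responses. I will first measure ATF4 translation by flow cytometry, using a red protein behind ATF4's upstream open reading frames, with GFP on a separate, identical promoter. I will divide each sample's median per-cell red/GFP by that day's vehicle-treated parental value. If the clones repeatedly exceed 1, and both ISRIB and restoring the methyltransferase bring them back down, the pathway belongs in our plan.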